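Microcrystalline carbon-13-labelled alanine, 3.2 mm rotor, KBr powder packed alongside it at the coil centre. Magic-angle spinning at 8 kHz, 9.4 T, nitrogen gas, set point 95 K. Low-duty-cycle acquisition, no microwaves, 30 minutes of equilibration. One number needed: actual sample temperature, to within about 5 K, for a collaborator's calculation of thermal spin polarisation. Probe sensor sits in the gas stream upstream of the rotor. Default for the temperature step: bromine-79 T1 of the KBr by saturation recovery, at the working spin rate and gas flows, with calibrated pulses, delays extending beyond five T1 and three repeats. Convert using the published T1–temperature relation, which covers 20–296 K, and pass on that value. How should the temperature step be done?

Your probe sensor reads the gas before it reaches the rotor, so spinning friction and heat leaks could leave the sample warmer than 95 K. The KBr sits inside the rotor and experiences those effects, and you are measuring at the working spin rate and gas flows, so that offset is captured.

The next question is sensitivity. Bromine-79 relaxation in this range is driven by lattice vibrations, and T1 varies roughly as the inverse square of temperature, or a little more steeply. A 5 K change near 95 K therefore alters T1 by around 10% or more. With a strong signal, calibrated pulses, delays beyond five T1 and three repeats, you should be able to measure it to a few per cent. The expected temperature is well inside the calibrated range, and this quadrupolar relaxation depends little on field, so working at 9.4 T is no obstacle.

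Could the alanine be at a different temperature from the KBr? They lie side by side at the coil centre, with only millimetres between them, and 30 minutes is ample for such a small rotor to equilibrate. Frictional heating at 8 kHz in a 3.2 mm rotor should amount to only a few kelvin overall, with a smaller difference between neighbouring powders. There are no microwaves, and the low duty cycle with dry, non-conducting solids leaves little radiofrequency heating to distinguish the carbon acquisition from the bromine measurement.

Finally, thermal polarisation under these conditions is inversely proportional to temperature, so a 5 K uncertainty carries through as about 5%, with no hidden amplification in your collaborator's calculation.

Go ahead as planned. Measure the bromine-79 T1 by saturation recovery under working conditions, convert it with your chosen relation, and pass on that value as the sample temperature.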